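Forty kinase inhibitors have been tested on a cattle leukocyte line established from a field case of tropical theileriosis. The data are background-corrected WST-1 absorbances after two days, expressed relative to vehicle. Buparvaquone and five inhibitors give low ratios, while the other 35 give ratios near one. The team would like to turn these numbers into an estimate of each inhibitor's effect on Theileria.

Start with what produces the colour. If a well holds H host cells, each reducing dye at rate m, its signal is proportional to m × H. The quantity wanted is L, the mean number of parasite nuclei per cell, which influences the signal essentially only through the host.

Now consider four possibilities. Buparvaquone lowers both L and the signal. A host poison lowers the signal without necessarily changing L. An inert compound changes neither. A host-sparing compound can lower L about as much as buparvaquone while H rises normally for days. The remaining parasite may suffice for growth, although that is unproven, and the frequency of such compounds is unknown.

Thus both high and low ratios are compatible with either parasite outcome, and no conversion can recover L.

It follows that all forty need imaging. Expose cells to 10 µM for 48 hours, including vehicle and buparvaquone (50 ng/mL). Obtain L from DAPI and H3K18me1 staining of at least 50 cells per condition in three experiments. The desired estimate is R = 1 − L(inhibitor)/L(vehicle). Call a hit when R exceeds three standard deviations of its vehicle values. Use H only afterwards, to separate host-sparing hits from those needing toxicity tests on uninfected cells.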